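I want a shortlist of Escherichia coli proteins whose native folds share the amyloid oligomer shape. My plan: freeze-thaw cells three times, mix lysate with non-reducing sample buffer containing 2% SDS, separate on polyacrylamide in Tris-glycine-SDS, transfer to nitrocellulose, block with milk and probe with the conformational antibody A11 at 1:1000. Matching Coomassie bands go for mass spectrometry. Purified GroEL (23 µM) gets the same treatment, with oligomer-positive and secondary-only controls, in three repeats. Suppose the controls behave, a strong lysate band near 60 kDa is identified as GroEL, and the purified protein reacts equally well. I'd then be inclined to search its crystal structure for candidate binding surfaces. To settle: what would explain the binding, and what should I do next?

A11 is binding GroEL that has been denatured and immobilised, so this result cannot place the epitope on the native fold. I should postpone the crystal structure search and test folded protein first.

Even without reduction or boiling, 2% SDS dissociates and largely unfolds GroEL. The 60 kDa band represents subunits of a roughly 800 kDa complex, and these could form oligomer-like beta structure as SDS leaves during transfer. Purified GroEL undergoes the same treatment, so it confirms only the protein's identity.

Next I'll test whether A11 captures intact, ATPase-active GroEL in solution, alongside denatured GroEL and control IgG. I'll rebuild the shortlist by immunoprecipitation from detergent-free lysate.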